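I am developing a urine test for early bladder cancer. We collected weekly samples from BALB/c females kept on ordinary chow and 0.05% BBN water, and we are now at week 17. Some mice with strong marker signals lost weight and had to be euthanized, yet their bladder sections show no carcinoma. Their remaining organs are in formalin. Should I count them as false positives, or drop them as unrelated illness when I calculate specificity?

Results like these arise because urine passes through the renal pelves and ureters before reaching the bladder, collecting material from tumors along the way. With your strain, sex, dose, and feed, close to nine in ten evaluable mice develop upper tract urothelial carcinoma by weeks 17–20, while bladder cancer affects under one in five. Invasive tumors upstream are the leading explanation for these early losses, which are common. Either of your options could discard true cancer detections.

Retrieve the fixed organs and section both renal pelves and the full length of each ureter, however normal they look. Disease is often one-sided. Look for invasion, and check that water intake held steady. If either finding is absent, pursue other causes.

Collect the survivors now in the same way. Then label every mouse separately for bladder and upper tract cancer, and recalculate performance. Mice with missing tissues have unknown status.

Use untreated animals as your normal reference, and report the diet because it can change tumor location. The expected rates are thinly documented, so let your slides decide each label.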